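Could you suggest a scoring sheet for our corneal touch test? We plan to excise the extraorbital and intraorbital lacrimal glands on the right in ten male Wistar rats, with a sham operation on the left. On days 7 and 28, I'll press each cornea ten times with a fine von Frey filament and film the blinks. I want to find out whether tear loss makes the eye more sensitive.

Blinks in this test come at two moments: while the filament presses and just after it lifts. On day 7, dry eyes blink less than sham eyes during pressure but often blink on release, which sham eyes rarely do. A single tick box therefore turns a reduced pressure response into apparent hypersensitivity.

Give each press two boxes, keeping the hold and release window constant. On both days, compare the eyes on the percentage of presses with pressure blinks, release blinks and either. If "pressure" and "either" disagree, report both, and don't claim hypersensitivity from "either" alone.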